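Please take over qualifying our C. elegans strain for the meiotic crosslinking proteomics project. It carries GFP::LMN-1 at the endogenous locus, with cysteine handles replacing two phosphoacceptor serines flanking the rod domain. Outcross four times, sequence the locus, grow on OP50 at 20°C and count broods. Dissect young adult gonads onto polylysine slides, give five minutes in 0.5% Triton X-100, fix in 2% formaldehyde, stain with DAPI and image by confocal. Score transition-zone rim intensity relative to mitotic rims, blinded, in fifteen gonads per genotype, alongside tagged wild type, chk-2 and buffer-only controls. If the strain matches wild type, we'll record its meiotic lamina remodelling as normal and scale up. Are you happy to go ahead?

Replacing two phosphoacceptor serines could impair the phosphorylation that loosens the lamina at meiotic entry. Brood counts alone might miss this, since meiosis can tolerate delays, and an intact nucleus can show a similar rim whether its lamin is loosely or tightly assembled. Extraction tests whether detergent can remove lamin, but is that enough to call all of remodelling normal? The remaining sites might support extraction without supporting everything lamin does in an intact nucleus, and a severe control such as chk-2 cannot settle that.

Here reasoning has to give way to experimental findings on these mutants. Lamin normally shifts from the rim into the nuclear interior at meiotic entry, and losing two sites can largely abolish that shift while extraction looks normal. Few mutants have been characterised, but a false pass is a real risk.

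Scale-up should therefore also depend on the unextracted, buffer-only gonads. Take equatorial confocal planes with the interior exposed above background, and calculate background-corrected rim-to-interior ratios for mitotic and transition-zone nuclei. With gonads as replicates, record remodelling as normal only if the ratio falls between zones as much as in tagged wild type.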